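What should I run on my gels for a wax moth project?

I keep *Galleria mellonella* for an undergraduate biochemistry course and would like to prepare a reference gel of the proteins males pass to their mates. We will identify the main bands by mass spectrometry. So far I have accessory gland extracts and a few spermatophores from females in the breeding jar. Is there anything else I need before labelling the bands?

You need a sample with a clearer origin. Your spermatophores have sat inside females for an unknown time, so some bands may be hers and some of his may be gone. Washing will not reliably fix that. Ignoring bands found in virgin females would also lose proteins common to both sexes.

Try a technique from the beet armyworm, *Spodoptera exigua*. Surprisingly, when the female is taken away five minutes into mating, the male still produces a whole spermatophore, which can be collected directly from him. I cannot promise that wax moths do this, so begin with a handful of pairs.

1. Put virgins together after lights-out and start a timer when they join.
2. Coax them apart at five minutes, taking care over his genitalia. Watch some normal matings first, since your species may need an earlier separation.
3. Move the live male to a clean dish and see whether a spermatophore keeps forming. Write down when it stops growing.
4. Check its bulb, neck and contents against one dissected right after a normal mating. Throw out broken or unfinished ones.
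5. Pick up good specimens with clean forceps and snap-freeze them straight away, with the same handling time for each.
6. Extract with protease inhibitors. Run the extract alongside virgin accessory glands, fresh natural spermatophores and virgin male and female tracts.

If your males stop producing after separation, dissect females the moment mating ends and label band origins as provisional.

Even if it works, be ready for bands smaller than those in the gland lane. In the armyworm, cleavage happens in spermatophores formed outside the female, suggesting that the male packs his own protease. A new band may therefore be a fragment of his protein, so request a semi-tryptic search.

Keep those comparison lanes on the final gel. The armyworm evidence extends to only one protein, and even a short coupling might leave a little female material.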